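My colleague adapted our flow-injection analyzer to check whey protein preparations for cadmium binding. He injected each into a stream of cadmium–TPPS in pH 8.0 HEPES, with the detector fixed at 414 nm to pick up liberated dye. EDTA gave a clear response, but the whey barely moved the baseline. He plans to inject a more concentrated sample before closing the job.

The dye meets protein here with no detergent present. Protein can bind freed TPPS and shift its absorbance to longer wavelengths, so this detector could miss real cadmium removal. More whey would probably deepen the masking.

He should repeat with SDS, which suppresses that interaction, starting at 0.1% and allowing for dilution in the stream. Injecting EDTA together with whey will show whether released dye is now visible. Until then, the result is inconclusive. Because SDS may disrupt binding sites, an important negative also needs checking without dye or detergent.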